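The ROCK inhibitor Y-27632, a routine supplement in tumoroid medium, can hide drug-induced death. In free-floating patient-derived colon cancer spheres grown without it, the GCN2 inhibitor TAP20 kills core cells within three days, with no added starvation. In spheres grown with it, that killing disappears. Testing only with Y-27632 therefore misses this response, however well the replicates agree. The evidence covers few cultures and one inhibitor, and results differ between labs, so check your own system.

The cause is unsettled. Y-27632 may suppress cell death generally, or it may loosen spheres so that no stressed core forms. Which condition better reflects the tumour is unknown.

Before changing nutrients, grow spheres with and without Y-27632, and give each set vehicle or drug. A workable setup is 3,000 cells per well in 96-well ultra-low-attachment plates, three days of sphere formation, then 72 hours with 5 µM TAP20. Stain live and dead cells, look at the cores, and compare each drug arm with its own vehicle.

Also compare the vehicle arms for viability, growth and compaction. Withdrawing Y-27632 can stall growth and itself hide a drug response, as happens with cabazitaxel in prostate organoids. If your cells need it after dissociation, try washing it out before dosing, but don't count on that restoring killing.

If neither condition shows killing, confirm in monolayers that the drug blocks starvation-induced ATF4, and check TP53. In colon cancer lines, this killing requires functional TP53, so include responsive wild-type spheroids such as HCT116 or LoVo, grown without Y-27632. Whether TP53 predicts the response of patient spheres isn't established.

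Treat glutamine restriction as exploratory, and not as a positive control or a decisive resistance test, because labs differ on whether GCN2 inhibition kills or protects glutamine-starved cells, even in HCT116. If you try it, include a starved vehicle arm, look for both outcomes, and confirm by knockdown before attributing killing to GCN2.

Masking is not universal: judged by images alone, TAP20 plus oxaliplatin kills patient spheres over five days even with Y-27632. Core killing isn't established for other GCN2 inhibitors or matrix-embedded tumoroids, so run the comparison for each new drug or model.

If killing appears only without Y-27632, report both conditions and don't call the culture resistant. If both show similar killing, keep your medium. If neither does and the controls work, report no killing at that dose and time. If the result is negative with Y-27632, and spheres without it are untested, or die or stall on vehicle, report sensitivity as undetermined.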